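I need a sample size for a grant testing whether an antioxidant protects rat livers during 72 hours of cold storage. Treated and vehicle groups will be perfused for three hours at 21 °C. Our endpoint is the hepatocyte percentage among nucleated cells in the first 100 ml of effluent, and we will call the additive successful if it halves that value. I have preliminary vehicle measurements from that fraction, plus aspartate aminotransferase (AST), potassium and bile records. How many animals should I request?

Change the endpoint before calculating numbers. Severely injured livers shed intact hepatocytes late, so an additive that reduced injury to a moderate level could raise the first-effluent percentage severalfold. You might reject a useful compound, however many rats you used. Low percentages alongside high AST and potassium in your records would hint at this problem.

Run a new pilot with both arms, plus fresh and 24-hour reference livers. Set aside the initial 100 ml and circulate about 400 ml for three hours with fixed pressure limits. Harvest that pooled perfusate before flushing, centrifuge at 200 g and stain within an hour. Your endpoint becomes the percentage of whole nucleated cells bearing ASGR1 without CD45 or SE1, supported by absolute counts.

For 80% power at two-sided 5% significance, start from about 16 × (SD / difference)² animals per arm, adding a few for small groups and losses. Base both inputs on the pooled perfusate. This endpoint has little validation and none for transplant survival, so verify that it orders your untreated groups correctly.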